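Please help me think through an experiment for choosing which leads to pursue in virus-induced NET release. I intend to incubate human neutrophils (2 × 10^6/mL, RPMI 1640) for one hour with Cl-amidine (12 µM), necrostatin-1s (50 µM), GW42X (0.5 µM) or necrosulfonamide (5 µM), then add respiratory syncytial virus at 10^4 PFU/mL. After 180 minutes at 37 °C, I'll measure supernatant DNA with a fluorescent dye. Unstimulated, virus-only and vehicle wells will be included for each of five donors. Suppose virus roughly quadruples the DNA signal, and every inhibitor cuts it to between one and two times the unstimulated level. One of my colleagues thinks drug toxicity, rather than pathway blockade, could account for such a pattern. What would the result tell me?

If I imagine these leads later failing, what would the controls have missed? Vehicle wells cannot reveal drug toxicity, so your colleague's idea deserves a look. But neutrophils that lyse release DNA, which would tend to raise this signal. To explain the fall, toxicity would have to disable most of the response while leaving membranes intact, perhaps through early apoptosis. That is possible for one compound, but I find it unlikely for four different compounds over four hours at these fairly conventional concentrations. Necrostatin-1s is at the high end, so I would titrate it first.

I can also imagine being misled by the readout, since the dye cannot distinguish NETs from DNA released by other lysis. Three of these drugs target necroptosis, so they could suppress lytic death without affecting trap formation specifically. The Cl-amidine result makes NETs more plausible, and this uncertainty affects what I would call the process more than which leads I would choose.

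I would read the result as good preliminary evidence that virus-induced DNA release depends on PAD activity and the RIPK1–RIPK3–MLKL pathway, with each inhibitor removing roughly two-thirds or more of the induced signal. All four leads merit pursuit, and general toxicity is an unlikely explanation. The data would not establish target specificity or place the enzymes in a single sequence. In the follow-up, I would include inhibitor-only wells with annexin V and a viability dye, and confirm traps by staining DNA with elastase.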